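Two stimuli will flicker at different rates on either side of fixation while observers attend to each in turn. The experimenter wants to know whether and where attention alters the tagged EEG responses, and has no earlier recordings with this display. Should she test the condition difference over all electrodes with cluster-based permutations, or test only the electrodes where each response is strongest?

Test over all electrodes. Each recorded map combines a stimulus-driven pattern with whatever attention changes. Ranking electrodes by strength, even across pooled conditions, finds the change only if it lies at the response peak. It need not: in scalp current density with constant lower-field flicker, 10 Hz left and 12 Hz right, peaks are contralateral and attention gains ipsilateral.

Subtraction isolates the change, so form each observer's attended-minus-unattended map per tag. Without an effect, its sign is arbitrary. Randomly flip whole maps 1,000 times, and judge observed clusters, two-tailed, against each permutation's largest.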